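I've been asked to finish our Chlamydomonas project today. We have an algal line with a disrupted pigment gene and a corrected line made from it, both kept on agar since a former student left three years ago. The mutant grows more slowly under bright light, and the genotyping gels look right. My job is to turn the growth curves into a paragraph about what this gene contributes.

That paragraph would assume the lines are identical apart from the edit. What supports this? I have two labels and a gel covering one locus. Correction involved picking a colony, with whatever mutations it carried, and the lines have since had three years to drift or be confused. More growth curves would only measure the combined effect more precisely.

So I need whole-genome reads from the very cultures that supplied the flasks, and from their parent if we still have it. I'll map them to a single reference, inspect the edit, and search for small variants, large deletions and inserted DNA, flagging repeats I can't resolve. Each variant gets a predicted coding effect and a frequency, meaning its supporting reads over the local total.

What matters most is which variants belong to just one line. If there are none besides the edit, I can attribute the slowdown to the disruption. If there are others, the gene might still matter, but I'll need a new pair from one clone, also sequenced. Today's draft will give the growth difference and say that the backgrounds are unchecked.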